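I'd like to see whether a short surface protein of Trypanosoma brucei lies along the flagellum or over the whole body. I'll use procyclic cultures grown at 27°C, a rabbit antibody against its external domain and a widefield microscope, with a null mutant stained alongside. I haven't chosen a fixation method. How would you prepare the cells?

Nonspecific staining would be the usual fear, and your null mutant will expose that. The other question is whether fixing a low-lying target could trap it under taller neighbours, making it seem scarce. Neighbours can certainly interfere: the immune receptor Siglec-1 holds sugars on its own cell that reduce its detection by one antibody.

In bloodstream trypanosomes, formaldehyde at 37°C can wipe out staining of such proteins, with or without Triton, so those cells are chilled, washed and fixed at 0°C. The probable barrier is cross-linked variant surface glycoprotein. Your cells are procyclic and lack that glycoprotein, so there is none to cross-link.

An ordinary preparation is therefore the sensible starting point, though procyclics have their own coat of procyclins and a blank would not prove absence. Wash away the medium, fix in 3% paraformaldehyde for about 10 minutes at room temperature, wash twice and settle on poly-lysine. Block for an hour in 5% BSA, then stain without detergent.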